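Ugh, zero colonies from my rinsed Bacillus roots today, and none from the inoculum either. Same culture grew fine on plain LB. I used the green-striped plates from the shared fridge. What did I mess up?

My bet is that the green stripe marks an antibiotic your strain isn't resistant to. The inoculum never went through the root rinses and the culture grew on plain LB, so the plates are the obvious suspect. Stripe codes vary between labs, so check the key or ask whoever poured them.

To confirm, streak the culture on a green plate and plain LB side by side. Growth only on LB tomorrow settles it. If your strain should resist that antibiotic, check the concentration and that you took the right stock, since levels used for E. coli can be too high for Bacillus with a single-copy marker.

If both grow, suspect the dilution step, such as the wrong buffer, diluting too far, or a hot or ethanol-wet spreader. Run a series in fresh PBS and spot 10 µL of everything from undiluted to a millionfold on LB.

If you kept the root suspensions or rinsed roots in the fridge, plate them on plain LB today, including undiluted. Counts can drift in storage, so treat them as rough and repeat for numbers you'll report. Otherwise you'll need fresh roots, so sow seeds now. Plain LB is fine for sterile seedlings carrying one strain, with an uninoculated root as a contamination check.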